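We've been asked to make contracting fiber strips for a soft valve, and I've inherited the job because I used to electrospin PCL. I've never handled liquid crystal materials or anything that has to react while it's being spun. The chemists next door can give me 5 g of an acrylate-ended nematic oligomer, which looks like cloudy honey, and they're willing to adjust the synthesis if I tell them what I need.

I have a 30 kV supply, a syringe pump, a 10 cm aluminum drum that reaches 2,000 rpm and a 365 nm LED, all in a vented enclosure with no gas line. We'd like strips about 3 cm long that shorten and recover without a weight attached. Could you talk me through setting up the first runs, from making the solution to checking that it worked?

I'd cure the fibers quickly while spinning, because crosslinking while aligned gives recovery without a weight. Ask the chemists for roughly 1 to 1.5 kDa chains branched with tetrathiol for spinnability, using under one thiol group per two acrylates and targeting about 1.1 mmol/g theoretical crosslink density. Get the acrylate content and clearing temperature too.

Under amber light, dissolve 0.5 g at 0.3 g/mL in chloroform. For curing in air, add thioxanthone at 8 to 16% of oligomer mass and the amine DBU at 12 to 20%. Mix it fresh, and check that a dried drop turns rubbery under your LED.

Start at 15 kV, 0.5 mL/h, 15 cm and 1,500 rpm, collecting on nonstick foil. Illuminate the lower jet and drum at around 0.4 W/cm², shielding the needle, syringe and your eyes. Warm the drum to about 50 °C with an infrared lamp, staying below the clearing temperature. Warmth can preserve fiber shape and alignment, probably by speeding the cure, but check against an unheated run.

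If you get droplets, raise the concentration or branching, or add high molecular weight PEO at 2% of solids. If fibers merge, reduce the flow and bring the LED closer before trying cooling.

Dry the mat in the dark and cut strips along the fibers. An offcut should stay fibrous after a THF soak, and brighten and darken when rotated between crossed polarizers. If alignment is weak, stretch partly cured strips about 50% and cure for ten minutes per side at room temperature. If they won't keep some of that stretch, use less light while spinning for this fallback.

Finally, cycle a loose strip on an oiled slide to about 30 °C above the clearing temperature, going hotter if needed, since crosslinking shifts the transition. Ignoring the first cycle, a repeatable 10 to 20% contraction is a good start.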